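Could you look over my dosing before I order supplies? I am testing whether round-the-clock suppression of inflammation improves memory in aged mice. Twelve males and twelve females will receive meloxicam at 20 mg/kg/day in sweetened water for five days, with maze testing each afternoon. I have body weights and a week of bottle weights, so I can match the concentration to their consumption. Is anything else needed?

Change the drug or route with your veterinarian first. Bottle weights confirm only a daily total, and mice drink mostly at night. Without intake, the fraction remaining is 0.5^(hours ÷ half-life). Meloxicam's 2.3-hour half-life leaves about 16% after six hours, so afternoon testing would coincide with low levels, although tissue effects may linger. Five days at your dose can also injure the gut and cause serious illness, especially in females, so do not increase it. Check your replacement by sampling plasma in both sexes at lights-on and just before lights-off.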